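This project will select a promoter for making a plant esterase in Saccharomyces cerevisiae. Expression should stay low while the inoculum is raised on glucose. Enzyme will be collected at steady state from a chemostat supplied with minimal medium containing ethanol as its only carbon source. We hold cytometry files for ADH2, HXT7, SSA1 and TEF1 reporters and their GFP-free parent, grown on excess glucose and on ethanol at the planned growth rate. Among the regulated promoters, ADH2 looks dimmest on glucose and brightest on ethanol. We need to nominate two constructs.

**Basis of the analysis.** Readings from ethanol-grown cells can greatly overstate ADH2 output when production relies on the period after glucose runs out in an unfed minimal-medium batch. Cells in that period differ from cells established on ethanol, and promoters must then be compared across the transition. Our enzyme will come from cells growing steadily on supplied ethanol, which is the condition already measured. We will therefore rank the promoters directly from the existing files, with ADH2 as the expected lead.

**Data checks.** We will confirm that the reporters share an integration site and terminator, that pH was controlled, and that each file contains 5,000 to 10,000 cells measured straight after sampling.

**Calculation.** For each culture, mean fluorescence will be adjusted for mean forward and side scatter as N = FL / sqrt(FSC × SSC). We will report 100 × (N / Nref − 1), taking Nref from the parent grown alongside it on the same carbon source. Replicates will be shown individually, with TEF1 as the benchmark.

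**Selection rule.** The glucose values will represent leakage in the inoculum, and the ethanol values will represent production strength. Among promoters with little leakage, we will advance the two with the highest absolute ethanol signal. A large induction ratio will not be sufficient, since a weak promoter can achieve one from a very low baseline.

**Confirmation.** We will replace GFP with the esterase gene in both constructs and measure inoculum growth, steady-state biomass and enzyme titre. Residual glucose and ethanol will be assayed as routine checks on the vessel. If SSA1 advances, we will check it for stress-driven expression in the inoculum. Good growth will count in a construct's favour only when accompanied by useful production.

**Decision.** We will adopt ADH2 if it keeps its lead after normalisation and gives the better titre with acceptable growth.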